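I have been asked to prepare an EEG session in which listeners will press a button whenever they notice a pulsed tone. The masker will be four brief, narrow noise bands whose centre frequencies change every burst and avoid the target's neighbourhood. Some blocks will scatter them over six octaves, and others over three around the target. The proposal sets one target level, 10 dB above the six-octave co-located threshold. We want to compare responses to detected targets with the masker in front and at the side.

What catches my eye is that a level chosen with six octaves must also work with three around the target. Density alone predicts about 4 dB more masking, which would fit inside our margin. But with sparse random tones in free field, young normal-hearing listeners need about 20 dB more on average. The reason is unknown, and listeners, practice and density could be involved. If our noise bands behave similarly, I could have almost no detected targets to average.

Since noise may differ, I will check behaviourally first. A few volunteers will do interleaved co-located tracks in quiet and with wide, narrow and density-matched wide maskers, and I will account for the extra total level from matching. I will keep 20 dB in reserve unless the gap disappears without matching. If matching removes it, I will control the bands near the target.

In the main study, everyone will hear both ranges interleaved, with spatial benefit calculated from each range's own co-located threshold. I am going to set the target level separately for each range.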